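Why might a small head conceal brain disease? Dopamine transporter scans are resized to a template, leaving small-headed patients with a disproportionately large striatum. A fixed quota of bright voxels then captures only its hottest centre, overstating binding. Generally, whatever else raises a score gets passed along as the quantity sought.

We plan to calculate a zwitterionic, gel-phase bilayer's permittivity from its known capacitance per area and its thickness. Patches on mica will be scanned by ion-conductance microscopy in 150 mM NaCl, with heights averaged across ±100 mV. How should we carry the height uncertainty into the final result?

One input contrasts surfaces that differ in two ways, so it may hold a bias that scatter never reveals.

- Binding corresponds to thickness.
- Head size corresponds to charge, which differs between lipid and mica.
- Voxel selection corresponds to the pipette's charge-dependent hovering height.

A 5 nm bilayer can average nearly 9 nm, inflating permittivity in proportion.

Fix the input first. Hovering height is maximal near zero charge and lower for both signs, so the mean stays biased, while the difference between polarities measures charge contrast almost linearly. Use a step between identically charged layers, a modelled hovering correction, or atomic force microscopy at about 100 pN. Then propagate that measurement's uncertainty, allowing roughly 0.8 nm for ion-conductance heights until you have your own estimate.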